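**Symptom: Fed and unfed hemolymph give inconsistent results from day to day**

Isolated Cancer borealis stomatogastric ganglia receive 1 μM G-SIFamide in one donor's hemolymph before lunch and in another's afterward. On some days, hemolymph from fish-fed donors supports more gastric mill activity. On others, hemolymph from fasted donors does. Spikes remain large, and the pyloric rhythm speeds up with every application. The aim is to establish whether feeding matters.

**Likely cause:** Sort the recordings by application order. If afternoons are consistently weak, suspect desensitization. One dose in hemolymph, or 10 μM in saline, nearly eliminates later gastric mill activation, and even hours of washing may not restore it. Pyloric acceleration persists and the dorsal gastric (DG) neuron may keep bursting, so neither demonstrates recovery. Counterbalancing simply spreads the loss across both groups.

**Remedy:** Keep only the morning applications from existing data. For new preparations, proceed as follows.

1. Assign each ganglion at random to a single feeding state. This is the essential change.
2. Draw hemolymph one hour after feeding or after at least 24 hours without food. Chill it and use it fresh.
3. Build a 300–500 μL petroleum jelly well around the desheathed ganglion. Make three exchanges at each solution change, and match control handling because the well can warm by a few degrees.
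4. Sever descending inputs and leave the preparation for 30 minutes.
5. Record 15 minutes in saline and 15 in saline containing 1 μM peptide. This dose can safely go first, but evokes the rhythm too rarely to test recovery.
6. Wash in flowing saline for 60–90 minutes.
7. Record 15 minutes in plain hemolymph, immediately followed by 15 in the same hemolymph with newly added 1 μM peptide.
8. Omit the first minute and grade four 200-second segments as rhythmic, irregular, or nonrhythmic. Look for inferior cardiac bursts of one second or more, pyloric interruptions, and coordinated lateral gastric, anterior median, and DG firing. Do not insist on strict alternation.
9. Compare groups using one rhythmic fraction and one long burst count per ganglion.

**Confirmation:** Wash and repeat the final application, excluding it from the feeding analysis. A much weaker gastric mill response indicates carryover. The feeding effect is less firmly established than the desensitization, so a corrected design does not guarantee a difference.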